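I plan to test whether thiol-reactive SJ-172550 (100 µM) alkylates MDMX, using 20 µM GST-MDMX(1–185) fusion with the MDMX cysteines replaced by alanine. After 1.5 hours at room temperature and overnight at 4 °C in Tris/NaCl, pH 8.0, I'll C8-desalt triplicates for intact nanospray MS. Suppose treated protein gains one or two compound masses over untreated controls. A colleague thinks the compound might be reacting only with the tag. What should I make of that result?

The interpretation depends on where thiols remain in this construct. Replacing the MDMX cysteines with alanine removes the likely reaction sites from MDMX, but the usual Schistosoma japonicum GST tag has four cysteines of its own. A fivefold excess of a thiol-reactive compound, left overnight at pH 8, has ample opportunity to modify one or two of them. Intact MS weighs the whole fusion and cannot say which part carries the added mass.

Reaction with MDMX lysines or histidines is possible in principle. To explain the result, however, these would have to rival the GST thiols, and they are generally much poorer partners for this kind of Michael acceptor at pH 8. Noncovalent carryover is also unlikely to account for substantial adduct peaks, since C8 desalting into acidic organic solvent normally unfolds the protein and releases bound ligand.

The colleague is therefore most likely right. Gains of one or two compound masses, roughly 429 Da each, would most plausibly be GST cysteine adducts and would not demonstrate MDMX alkylation. Nor would they exclude alkylation of wild-type MDMX, because the relevant residues have been removed.

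The informative experiment compares tag-free wild-type MDMX(1–185) with the tag-free cysteine-to-alanine version, with GST alone treated in parallel. Adducts on the wild type that disappear in the mutant would establish cysteine-dependent alkylation of MDMX. If the fusion has a protease site, cleaving the treated sample and weighing both pieces would settle the present question directly, with the added mass expected on GST.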